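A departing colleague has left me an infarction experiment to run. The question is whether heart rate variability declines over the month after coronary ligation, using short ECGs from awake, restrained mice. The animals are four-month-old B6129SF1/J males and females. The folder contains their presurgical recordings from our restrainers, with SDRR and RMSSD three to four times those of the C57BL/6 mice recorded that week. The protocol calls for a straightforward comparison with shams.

My first question is whether these animals have variability to lose. Trouble arises with restrained C57BL/6 mice, whose baseline is so low that a large infarct may hardly move either readout. Mine are already C57BL/6 × 129 F1 hybrids, and their baseline is high on our own equipment. That problem is absent, and I can run the comparison as written.

1. I will calculate group sizes from the spread of the existing recordings. Hybrids can lose around 60–80% of their variability, but the evidence is narrow and laboratories disagree, so I will power for less and let our shams show what holds here.

2. I will count the available animals against expected deaths. Roughly half of infarcted hybrids may be lost, so each required survivor takes about two females or 2.5 males, adjusted to our surgeon's experience.

3. I will confirm in a few mice of each strain that the extra variability is autonomic, recording before and ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg). The difference between strains should vanish.

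4. I will randomise the hybrids within each sex to ligation or sham surgery, keeping the acclimatisation and restrainers used at baseline.

5. I will collect ten-minute traces on days 3, 7, 14 and 28. Day 1 would be confounded by the operation and buprenorphine.

6. I will calculate SDRR as the standard deviation of the RR intervals and RMSSD as the square root of the mean squared difference between successive intervals, then compare the groups over time.

7. I will report heart rate too, without taking a steady rate to mean steady autonomic tone. A chronically infarcted heart beats more slowly on its own, which can mask sympathetic acceleration.

The cohort suits the question, so I will book the surgery dates.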